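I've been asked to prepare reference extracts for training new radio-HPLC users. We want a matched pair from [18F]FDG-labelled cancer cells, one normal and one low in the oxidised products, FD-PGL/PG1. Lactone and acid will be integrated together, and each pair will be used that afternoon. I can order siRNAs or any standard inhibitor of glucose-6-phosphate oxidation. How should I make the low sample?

The lactone will hydrolyse while samples wait, but summing it with the acid makes that harmless.

The less visible issue is that I'd be picking a drug for its action on a natural metabolite and expecting it to suppress the product of an imitation. Inhibition may not survive that substitution. Nor need a product decline if the drug also increases precursor supply or delays removal.

DHEA and G6PDi-1 are the obvious purchases, and both can raise cellular FD-PGL/PG1 and tracer uptake, although nobody is sure why. My "low" vial might have the larger peak, and trainees would assume that they had swapped the tubes or misidentified it.

Potency against glucose-6-phosphate is therefore no basis for choosing. I'll start with knockdown of glucose-6-phosphate dehydrogenase, which can cut this metabolite by about two-thirds. Because results differ from lab to lab, I'll separately knock down hexose-6-phosphate dehydrogenase, expecting little change, and blot for both near 72 hours. After an hour's labelling in 1 g/L glucose, I'll extract in cold 3:1 methanol and buffered saline, and adopt whichever knockdown lowers the peak against control siRNA. Any drug shortcut must first be tested with FDG-6-phosphate in lysate, and then with tracer in these cells.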